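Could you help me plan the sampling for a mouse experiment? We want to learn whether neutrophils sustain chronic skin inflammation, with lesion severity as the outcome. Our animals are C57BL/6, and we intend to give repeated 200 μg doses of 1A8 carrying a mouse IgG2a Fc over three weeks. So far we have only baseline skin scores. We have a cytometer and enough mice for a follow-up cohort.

Build the sampling around monocytes as well as neutrophils. Your antibody can achieve full depletion while driving monocytes up, making either a changed or an unchanged score ambiguous. The size of that rise is poorly established, so measure it in your colony.

1. Include inflamed, isotype-matched controls. Bleed at baseline, 24 hours after every injection and just before the next, and collect skin at the end.
2. Identify neutrophils without the masked Ly6G marker, as live CD45+ CD11b+ Ly6C-intermediate cells lacking Siglec-F and, in blood, CD115. Monocytes are CD115-positive in blood and Ly6C-high in skin.
3. Express absolute counts as depleted-to-control ratios with confidence intervals. You need lasting neutrophil loss and no material monocyte shift at either site.
4. If monocytes climb, spend your follow-up cohort on rat 1A8 and its matching control, repeating every count before you interpret severity.
5. Rat antibody may deplete poorly in your strain over three weeks. If it does, or if monocytes still shift, move to genetic neutropenia and apply identical checks.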